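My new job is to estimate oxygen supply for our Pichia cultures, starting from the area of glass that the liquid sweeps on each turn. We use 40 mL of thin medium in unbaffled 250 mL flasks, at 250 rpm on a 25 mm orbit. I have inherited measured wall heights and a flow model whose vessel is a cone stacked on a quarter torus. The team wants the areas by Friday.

That quarter torus ends vertically, so it meets the cone at a kink. Although the offset is tiny, crest and tail could come out up to about 15 mm low, shrinking my swept area and biasing the oxygen estimate. Tuning wetting will not rescue that.

I will measure cone angle α from vertical, corner radius r and maximum inner radius R, then extend the arc to 90° + α, reaching height r(1 + sin α) at radius R − r(1 − cos α). Before integrating areas, I want the rerun's crest within about 3 mm of measurement and no false shoulder.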